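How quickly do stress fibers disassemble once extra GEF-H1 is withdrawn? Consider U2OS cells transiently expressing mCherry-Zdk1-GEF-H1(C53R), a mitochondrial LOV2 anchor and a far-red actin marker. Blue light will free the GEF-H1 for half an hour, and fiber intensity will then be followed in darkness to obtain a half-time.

The natural first move is to fit the average decay. But if a fraction p of cells recaptures GEF-H1, that average is pR(t) + (1 − p)N(t), where R describes recapturing cells and N describes cells still stimulated. Only R reflects withdrawal. After prolonged light, p is only about one half, even with the recommended NTOM20-CCL-moxBFP-CCL-LOV2 anchor, so N supplies half the weight. Isolating R requires identifying cells whose cytosolic mCherry drops toward baseline as mitochondrial fluorescence returns. Use that anchor, fit only those cells, and report how many you excluded.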